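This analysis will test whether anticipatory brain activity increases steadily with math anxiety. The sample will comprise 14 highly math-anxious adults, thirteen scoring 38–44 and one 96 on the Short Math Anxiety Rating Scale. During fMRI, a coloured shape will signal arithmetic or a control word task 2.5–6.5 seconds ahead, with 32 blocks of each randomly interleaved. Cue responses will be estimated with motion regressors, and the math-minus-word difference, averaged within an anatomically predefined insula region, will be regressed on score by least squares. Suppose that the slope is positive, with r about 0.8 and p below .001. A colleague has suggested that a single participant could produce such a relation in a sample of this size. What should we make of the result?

I start with what a least-squares slope responds to: each person's influence depends on their distance from the mean score. Thirteen people sit near 41, and one sits 55 points away. Assuming a standard deviation of about two within the cluster, that person supplies roughly 98% of the variation in scores. The line essentially joins the cluster's average to one individual.

Could that alone give r of 0.8? I estimate that it would if this person's insula contrast lay roughly five within-cluster standard deviations above the rest, even with no relation among the thirteen. That is a large departure, which explains the small p value, but the test assumes that everyone shares the same normal error distribution. Extreme anxiety might cause it, but so might cue-locked movement surviving the motion regressors, unusual vascular responses or some unrelated trait. Predefining the region and interleaving blocks cannot separate these. With no steady increase at all, a threshold effect or one atypical person would give me the same plot.

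I therefore think the colleague is right. The result shows that one very high scorer had a large anticipatory response, and it does not establish a graded relation. I would plot the points, check that participant's questionnaire and images, and report the fit without them. I expect a very uncertain slope, which would not disprove a relation either, because a six-point range is probably largely questionnaire noise. Testing a steady increase requires more participants spanning 45 to 96, including several near the top.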